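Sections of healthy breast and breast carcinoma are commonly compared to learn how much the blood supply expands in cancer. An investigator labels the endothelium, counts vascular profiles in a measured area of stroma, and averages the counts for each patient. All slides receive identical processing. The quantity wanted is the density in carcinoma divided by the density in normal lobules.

Count every validated vessel that shows CD31, CD36, or both, using separate channels on the same section. The reason follows from how labeling turns vessels into numbers.

Within area A, let a vessels show only CD36, b only CD31, and c both. Total density is (a + b + c)/A, but CD31 reports (b + c)/A. It thus captures a fraction f = (b + c)/(a + b + c), and multiplies the desired ratio by f in carcinoma divided by f in normal tissue.

Carcinoma vessels are predominantly CD31-positive and CD36-negative, putting f near one. In normal lobules, a can be the majority. Whenever normal f falls to about one-half, the ratio roughly doubles despite identical processing. Von Willebrand factor tends to miss those same capillaries, while CD36 alone would lose b and reverse the bias.

The derivation requires that a contain real vessels. Remove adipocytes morphologically, merge pericytes with their capillaries, and look for single-file red cells within laminin sheaths.

Because CD31 is often low rather than absent, f depends on the assay, and laboratories disagree about the pattern. Estimate it yourself across plausible thresholds.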